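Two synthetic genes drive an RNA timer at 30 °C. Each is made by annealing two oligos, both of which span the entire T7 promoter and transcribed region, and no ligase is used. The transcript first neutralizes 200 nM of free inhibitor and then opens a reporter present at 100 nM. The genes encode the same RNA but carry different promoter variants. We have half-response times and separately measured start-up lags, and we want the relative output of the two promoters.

A hasty ratio of half-response times would count the start-up lag as time spent making RNA, so begin with how the signal arises.

After a lag L, steady transcription at rate r has produced r(t − L) of RNA by time t. With fast one-to-one binding, the inhibitor consumes the first 200 nM, and opening half the reporter takes another 50 nM. The half-response time T therefore satisfies r(T − L) = 250 nM, which gives r = 250 nM / (T − L). For the two genes, r₁/r₂ = (T₂ − L₂) / (T₁ − L₁).

Can this ratio be credited to promoter sequence? That would be doubtful if unligated oligos met at −12 on different strands, because a non-template nick there roughly doubles response time while a template nick costs comparatively little. Here, however, each oligo spans the whole promoter and transcribed region. Neither gene contains a nick, so no strand correction or redesign is called for.

Compare the genes at equal DNA and polymerase concentrations, and report the ratio as their relative promoter output in the usual way.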